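# Choosing a green or yellow tag for Dictyostelium slugs

In Dictyostelium discoideum Ax4, plasmid-expressed mNeonGreen works in growing cells but fades by the slug stage when it stands alone or follows its partner. Unfused mNeonGreen and PHAkt-mNeonGreen remain visible in very few slug cells, and Lifeact-mNeonGreen dims markedly. The rare cells that stay fluorescent can still show correct localization, so judge the whole slug. Results differ between labs, so check your own construct before redesigning it.

Promoter decline alone does not explain the loss, because the yellow protein Achilles, already brighter in growing cells, stays bright in slugs under the same act15 and coaA promoters. For Lifeact, fusion order matters, and putting mNeonGreen first preserves more signal. A free mNeonGreen C-terminus might trigger degradation, but this has not been shown. The constructs might instead be poorly expressed during development, in which case reversing other fusions might not help.

Behavior in other strains, knock-ins and other mNeonGreen-first fusions is not established. For imaging growing cells alone, mNeonGreen is suitable, including both Lifeact orientations.

## Building and imaging a reporter

1. For a new slug reporter, use Achilles when the fluorophore comes last or stands alone. If you tag Lifeact with mNeonGreen, put mNeonGreen first.
2. Electroporate with 1 μg plasmid and grow under selection in HL5 at 22°C.
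3. Wash in phosphate buffer (12 mM KH2PO4, 8 mM Na2HPO4, pH 6.5), resuspend at 2 × 10^7 cells/mL and spot 5 μL on 2% agar.
4. Once slugs form, within about 15–24 hours, invert the excised agar onto a coverslip with one or two 50 μm spacer rings filled with liquid paraffin.
5. Image Achilles or mNeonGreen with 488 nm excitation and a 525/50 filter.

## Checking a new or existing construct

Image growing cells and about ten whole slugs at fixed settings, subtracting untransformed-cell background. If signal persists and localizes correctly, keep the construct. Otherwise, compare Achilles and, where tolerated, the reversed fusion in the same vector, choosing whichever stays bright and correctly localized. If all fade, examine promoter, plasmid, partner and optics. If you cannot check, use Achilles.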